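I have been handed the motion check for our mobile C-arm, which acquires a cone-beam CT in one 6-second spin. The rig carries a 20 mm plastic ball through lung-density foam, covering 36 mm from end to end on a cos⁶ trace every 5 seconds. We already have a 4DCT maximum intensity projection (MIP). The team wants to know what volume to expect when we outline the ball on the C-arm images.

Each projection catches the ball at one position, usually near exhale. Other positions get so few angles that they become smears too faint to outline. So I shouldn't quote the MIP volume, although the spin covers a breath. That works up to 10 mm amplitude (half the travel), but the outline then collapses abruptly, settling near 1.2 times the static volume from 15 mm. My amplitude is 18 mm, so I predict 1.2 × πd³/6, about 5 cc, roughly a third of the envelope. The threshold is unverified on this machine, so I'll sweep amplitudes against 4DCT.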